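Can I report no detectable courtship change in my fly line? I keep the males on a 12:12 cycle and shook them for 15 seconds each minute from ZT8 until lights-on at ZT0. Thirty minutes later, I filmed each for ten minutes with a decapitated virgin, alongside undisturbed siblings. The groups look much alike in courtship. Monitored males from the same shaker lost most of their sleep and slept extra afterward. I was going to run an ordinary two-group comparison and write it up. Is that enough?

Yes, that comparison suits your experiment.

A negative result can mislead when shaking covers only the twelve dark hours, ZT12-ZT0. That treatment tends to leave morning courtship intact even in males that would respond to a later or longer window. Your shaker started at ZT8 and ran for sixteen hours, a schedule that can severely impair courtship. You have already given the longer treatment, and the extra sleep afterward supports increased sleep need. Go ahead as follows.

1. Score the videos without knowing the treatment. For each male, divide time spent courting by observation time to get his courtship index. Keep healthy males that never courted as zeros, and apply the same exclusion rules to both groups.

2. Plot every male's value and compare shaken males with their undisturbed siblings. A Mann-Whitney test is a reasonable choice for a single session. If you filmed on several days, account for day in the analysis.

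3. Give the difference between groups with a 95% confidence interval. This shows how large a decline remains compatible with your data. If the interval includes a decline you would care about, call the result inconclusive.

4. Show the sleep lost and the rebound, each relative to the same clock hours before shaking. Include walking from the videos.

5. State the line, chamber size, female preparation, shaking schedule and assay time.

A group given equal shaking over fewer hours helps determine whether a courtship deficit comes from mechanical stress. If your analysis confirms that there is no deficit to explain, you do not need that group.

You can then write that this line showed no detectable reduction in courtship after shaking from ZT8 to ZT0. Calling it unusually resistant would be a further claim, requiring a reference strain tested alongside it, because little is known about how widely the response holds across strains.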